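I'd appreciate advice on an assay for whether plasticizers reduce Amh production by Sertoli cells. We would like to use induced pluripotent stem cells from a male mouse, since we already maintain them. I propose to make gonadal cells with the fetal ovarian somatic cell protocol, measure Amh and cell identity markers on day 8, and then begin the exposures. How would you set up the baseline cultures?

Establish that you have Sertoli-like cells before exposing anything. XY mouse embryonic stem cells come out of this protocol female-like, with incomplete Amh induction, and boosting FGF9 does little. If yours behave similarly, you would be testing plasticizers on the wrong cells.

In embryonic stem cells, IWR1 redirects the fate toward male. The resulting cells, from one reporter line at least, sustain spermatogenesis up to haploid cells in testis culture. Whether the recipe transfers to induced pluripotent cells remains unknown, so treat your first run as a test.

Aggregate epiblast-like cells and follow the ovarian schedule, preserving the initial two days of 14 μM CHIR99021 needed for Nr5a1. Four days after aggregation, supply 20 ng/mL BMP4 and 2 ng/mL FGF9 with either 20 μM IWR1 or vehicle. On day 8, count cells staining strongly for both Nr5a1 and Sox9, and quantify Amh and Foxl2 in Nr5a1-positive cells.

If nothing shifts, revisit Nr5a1 induction and the dose. If the count and Amh climb while Foxl2 drops relative to vehicle, make IWR1 cultures your baseline.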